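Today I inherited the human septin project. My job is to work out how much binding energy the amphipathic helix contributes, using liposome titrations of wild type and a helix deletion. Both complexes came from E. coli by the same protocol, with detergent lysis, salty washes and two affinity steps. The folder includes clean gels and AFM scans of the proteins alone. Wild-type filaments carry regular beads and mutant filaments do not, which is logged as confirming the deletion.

An energy calculated from the ratio of dissociation constants assumes that both proteins start with their sites available. Those beads make me doubt it. They could be bacterial lipid held by the helix, which would have the same spacing and vanish with the same deletion. Hydrophobic cargo can apparently outlast a purification like ours, so matching protocols do not guarantee matching loads.

Before fitting, I'll extract both stocks and a buffer blank with chloroform and methanol, then look for bacterial phospholipids and detergent by mass spectrometry. I'll measure phosphorus in the washed organic phase, because septin-bound nucleotide would inflate a total reading. With standards and a recovery spike, that gives me r, the moles of phospholipid per mole of complex.

I need r low and similar in both, ideally below the number of binding sites. Otherwise I'll wash with CHAPS on the resin, remove the detergent, and recheck r, complex integrity and the beads.

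Occupied sites might weaken wild-type binding and understate the helix's contribution. That is untested, so I'll compare titrations before and after stripping.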